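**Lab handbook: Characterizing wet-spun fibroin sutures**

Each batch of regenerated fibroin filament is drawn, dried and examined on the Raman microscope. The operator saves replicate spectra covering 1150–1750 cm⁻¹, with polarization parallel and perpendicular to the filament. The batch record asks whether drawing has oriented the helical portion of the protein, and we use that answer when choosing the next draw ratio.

1. **Examine 1266, 1241 and 1416 cm⁻¹ before entering "random."** Aligned α- and 3₁-helices have opposite amide I polarizations, so together they can leave the 1658 cm⁻¹ peak looking isotropic.
2. Fit each pair of spectra with shared peak positions, widths and shapes. Preserve their relative intensities, because these carry the orientation information.
3. Convert each peak's heights to P = (I∥ − I⊥)/(I∥ + I⊥). Repeat across replicates and about 15 perturbed refits, since overlapping peaks make heights uncertain.
4. Confirm that coil at 1640 cm⁻¹ gives roughly zero. An offset suggests a scaling or fitting error.
5. When 1658 is near zero but 1266 and 1416 cm⁻¹ are clearly polarized, enter "oriented, probably both helix types." The 1241 cm⁻¹ band is only supporting evidence because β-sheets contribute there.
6. Enter "consistent with random" only when every helical band lies tightly around zero. Refer other patterns for review, as they may reflect one dominant type or be inconclusive.
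7. Before changing the process, corroborate orientation by polarized infrared near 1265 cm⁻¹, because this cancellation is not widely documented.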